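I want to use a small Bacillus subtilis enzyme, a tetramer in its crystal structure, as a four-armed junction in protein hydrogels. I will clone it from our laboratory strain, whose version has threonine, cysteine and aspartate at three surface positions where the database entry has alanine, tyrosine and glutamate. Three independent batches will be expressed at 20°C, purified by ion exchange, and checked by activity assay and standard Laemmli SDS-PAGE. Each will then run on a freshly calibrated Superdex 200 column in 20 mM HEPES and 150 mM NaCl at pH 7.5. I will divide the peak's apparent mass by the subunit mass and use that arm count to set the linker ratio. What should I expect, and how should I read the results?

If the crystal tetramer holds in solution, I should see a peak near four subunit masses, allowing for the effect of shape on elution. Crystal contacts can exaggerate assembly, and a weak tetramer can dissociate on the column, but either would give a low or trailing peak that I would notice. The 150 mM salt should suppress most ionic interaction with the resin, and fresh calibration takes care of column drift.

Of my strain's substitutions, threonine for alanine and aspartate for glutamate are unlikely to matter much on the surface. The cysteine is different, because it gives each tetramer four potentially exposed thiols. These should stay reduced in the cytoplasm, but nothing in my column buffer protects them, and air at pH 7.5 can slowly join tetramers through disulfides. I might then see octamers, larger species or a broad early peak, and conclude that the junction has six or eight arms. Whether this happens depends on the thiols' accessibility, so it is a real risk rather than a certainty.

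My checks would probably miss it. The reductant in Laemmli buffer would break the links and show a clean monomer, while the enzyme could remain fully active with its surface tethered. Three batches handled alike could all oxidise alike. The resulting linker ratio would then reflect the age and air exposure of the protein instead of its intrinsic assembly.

Even if the peak lands where I expect, could anything other than a tetramer have put it there? The cysteine might rearrange the subunits as well as join whole tetramers, so the crystal cannot vouch for my variant. A larger assembly that is compact or partly dissociating would read low, and rapidly exchanging species could merge into one tidy peak. I might therefore notice nothing wrong, with or without reductant. Counting arms needs a mass that does not depend on elution.

I will treat the column result as an apparent mass and send each batch for native mass spectrometry in ammonium acetate. I will compare untreated and reduced aliquots to test for disulfides, and use several concentrations, since my hydrogel will be much more concentrated than the column peak. I will set the linker ratio only when one species dominates as concentration rises, in the redox state I will use for gelation. It may prove to be a tetramer, but a persistent mixture would have no single arm count.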